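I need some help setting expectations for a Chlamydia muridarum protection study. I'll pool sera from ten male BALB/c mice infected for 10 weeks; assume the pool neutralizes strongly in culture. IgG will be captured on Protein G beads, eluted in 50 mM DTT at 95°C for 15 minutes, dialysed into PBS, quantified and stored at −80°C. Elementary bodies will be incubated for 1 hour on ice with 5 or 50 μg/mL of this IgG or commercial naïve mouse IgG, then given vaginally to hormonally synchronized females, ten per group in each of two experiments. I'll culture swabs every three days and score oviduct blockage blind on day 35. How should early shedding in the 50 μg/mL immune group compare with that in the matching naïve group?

Let's follow the antibody. We start with neutralizing serum, and Protein G captures mouse IgG well, leaving IgA and IgM behind. Then we elute in 50 mM DTT at 95°C for 15 minutes, which is essentially gel sample preparation. DTT breaks the disulfides between and within the chains, while heat unfolds the domains. The binding sites need folded, paired heavy and light chains, so we lose nearly all of them.

Can dialysis bring them back? Removing DTT lets cysteines reoxidize, but in PBS we mostly get aggregates and scrambled disulfides. In a polyclonal pool, a chain also has little chance of finding its original partner. Some protein precipitates, and what remains still registers in a protein assay, so we can make up 50 μg/mL with almost no working antibody. Only a small fraction was Chlamydia-specific to begin with, so we would need substantial recovery, and we can expect traces at best. The elementary bodies therefore enter the mice effectively uncoated.

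We should expect early shedding in the 50 μg/mL immune group to be about the same as in the naïve group, with no antibody-dependent difference at 5 μg/mL or in oviduct blockage either. That would tell us nothing about whether intact IgG protects. We should instead elute with glycine at about pH 2.7, neutralize immediately in Tris and dialyse, processing naïve serum alongside. Before infecting mice, we confirm intact IgG on a nonreducing gel and check that the final thawed preparation still binds and neutralizes elementary bodies.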